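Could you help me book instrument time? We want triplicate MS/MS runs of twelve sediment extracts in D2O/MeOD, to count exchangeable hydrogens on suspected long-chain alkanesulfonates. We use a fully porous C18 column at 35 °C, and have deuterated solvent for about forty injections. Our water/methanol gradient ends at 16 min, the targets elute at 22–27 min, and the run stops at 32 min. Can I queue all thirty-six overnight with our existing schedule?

I would spend two of your spare injections first. The whole queue depends on retention times surviving a change of eluent, and yours lie in the isocratic part of the run. Compounds eluting on a fast ramp tend to keep their times, while some eluting on the plateau afterwards move by minutes. Nobody has established why, though the ramp probably conceals differences between the solvents.

Your sulfonates are plateau peaks with a polar head and a long apolar tail. On Kinetex C18 EVO, surfactants of that shape can elute up to about 10 min earlier in D2O/MeOD, sharpening and crowding near the gradient's end. For your column and matrix this is only a suspicion. If it holds, though, all three replicates would miss the same peaks, their agreement would look like real absence, and your solvent would be gone.

Inject a standard mixture containing late alkanesulfonates, and then one extract, in the deuterated eluent. Record full scan throughout, with the inclusion list active from 14 min to the end of the run, and look first at 16–19 min. Plot these times against those in ordinary eluent, which should show the direction and size of any shift. Set the windows for the hold from that plot, or keep the whole 14–32 min window, and then queue the triplicates.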